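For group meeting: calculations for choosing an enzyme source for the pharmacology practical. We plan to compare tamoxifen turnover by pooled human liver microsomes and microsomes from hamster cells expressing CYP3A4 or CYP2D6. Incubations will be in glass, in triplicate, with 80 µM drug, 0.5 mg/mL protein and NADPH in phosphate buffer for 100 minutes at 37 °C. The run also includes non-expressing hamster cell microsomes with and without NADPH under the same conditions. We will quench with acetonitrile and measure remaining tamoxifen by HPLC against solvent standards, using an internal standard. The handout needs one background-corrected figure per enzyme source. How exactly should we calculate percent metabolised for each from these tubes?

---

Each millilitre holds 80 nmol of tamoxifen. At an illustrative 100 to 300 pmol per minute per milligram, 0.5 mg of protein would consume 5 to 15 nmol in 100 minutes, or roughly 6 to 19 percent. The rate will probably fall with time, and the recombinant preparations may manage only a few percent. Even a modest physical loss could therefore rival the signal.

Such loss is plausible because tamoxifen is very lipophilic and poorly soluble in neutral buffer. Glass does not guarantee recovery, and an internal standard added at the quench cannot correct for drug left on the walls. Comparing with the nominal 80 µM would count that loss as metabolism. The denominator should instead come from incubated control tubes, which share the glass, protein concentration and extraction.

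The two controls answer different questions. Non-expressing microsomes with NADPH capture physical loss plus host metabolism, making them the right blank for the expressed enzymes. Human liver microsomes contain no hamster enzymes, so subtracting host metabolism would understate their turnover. Could the hamster tubes without NADPH serve instead? Only if both preparations lose equal amounts physically, and no planned tube tests that. Equal protein does not mean equal lipid or binding, and tight triplicates would not expose a consistent bias.

If liver recovery were just 15 points lower, the borrowed blank would create turnover as large as I expect from the enzymes. On the limited experimental evidence available, tamoxifen recovery from liver can be tens of points lower, even in glass. These tubes therefore cannot give even a provisional liver figure.

Add triplicates without NADPH for liver and each recombinant preparation, and measure starting drug. For each source, percent metabolised is 100 × (parent without NADPH − parent with NADPH) / starting parent. The non-expressing pair shows whether host enzymes contribute. Call any difference within replicate scatter unresolved.

If the liver control cannot be added, the handout should give only percent parent recovered for liver and state that the fraction metabolised is undetermined.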